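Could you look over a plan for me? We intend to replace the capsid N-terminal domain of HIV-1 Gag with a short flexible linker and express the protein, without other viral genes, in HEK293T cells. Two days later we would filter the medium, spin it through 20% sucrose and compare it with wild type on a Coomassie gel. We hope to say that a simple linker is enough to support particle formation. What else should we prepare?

Prepare to keep the cells, because your claim depends on seeing what they make. When that domain is simply deleted, Gag expressed in HEK293T cells still gives a Coomassie-visible pellet band, yet the cells display dense patches at the membrane with no recognizable particles. Your linker version may behave differently, but the gel could look the same either way.

Run the linker construct, wild type and empty vector together. At 48 hours, harvest the medium as planned and fix the same cells in 2.5% glutaraldehyde. Ask your electron microscopy facility for 60–80 nm sections imaged at 50,000×, even if the two Gag lanes match perfectly.

Wild type should show spheres near 100 nm in diameter, and you should repeat the transfection if it doesn't. Should the linker construct show only patches, describe it as releasing sedimentable Gag while assembling abnormally. Hold back any statement that it releases no particles until you have also imaged both Gag pellets, resuspended without detergent. If you find round buds and free particles along with the band, go ahead and say that the linker supports particle formation.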